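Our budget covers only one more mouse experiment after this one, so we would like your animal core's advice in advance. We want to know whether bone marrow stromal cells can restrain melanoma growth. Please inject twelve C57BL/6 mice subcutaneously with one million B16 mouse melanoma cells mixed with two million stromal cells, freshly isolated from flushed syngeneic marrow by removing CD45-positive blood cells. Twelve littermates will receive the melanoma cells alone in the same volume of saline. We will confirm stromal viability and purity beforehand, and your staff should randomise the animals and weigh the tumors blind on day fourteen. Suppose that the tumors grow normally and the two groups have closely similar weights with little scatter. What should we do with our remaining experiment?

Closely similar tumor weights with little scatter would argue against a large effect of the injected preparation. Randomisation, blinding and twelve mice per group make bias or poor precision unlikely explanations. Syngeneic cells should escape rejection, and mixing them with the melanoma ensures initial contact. The result would still describe a single ratio. Extending it to stromal cells in general assumes that adding more can only strengthen restraint. A mixed population might contain opposing activities, but that conjecture does not say whether to move the dose up or down.

The direction cannot be worked out from this protocol and is suggested only by experimental results. Suppression tends to appear when fresh stroma is outnumbered about tenfold by tumor cells, and can be lost when stroma is in excess. This rests on little evidence, its cause is unknown, and other groups' findings only partly agree. A low-dose arm would show whether it holds here.

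Spend the remaining experiment on a downward titration, mixing one million melanoma cells with zero, 30,000 or 100,000 stromal cells prepared exactly as before. Use about twelve mice per group and name 100,000 as the primary comparison beforehand, since the smaller dose is exploratory. There is a credible chance of uncovering restraint, and the first null result would not justify abandoning the question.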